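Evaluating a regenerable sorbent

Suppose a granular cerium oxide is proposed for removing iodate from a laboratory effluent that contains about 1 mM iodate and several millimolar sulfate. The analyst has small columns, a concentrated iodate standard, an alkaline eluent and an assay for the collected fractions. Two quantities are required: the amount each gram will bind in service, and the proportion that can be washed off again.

Both quantities should be measured with the effluent itself. Amorphous zirconium oxide shows why: pure 10 mM iodate can inflate its capacity tenfold and leaves 10–20% unstripped, although dilute, sulfate-containing loads usually elute completely. For cerium oxide, these are effects to check for. Load until outlet matches inlet, rinse, and strip with 0.1 M NaOH. Recovery equals iodate stripped divided by iodate bound (fed minus outflow and rinse). Try regenerating with 0.1 M HCl, and run about four cycles. Report the first separately and design from the later ones.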